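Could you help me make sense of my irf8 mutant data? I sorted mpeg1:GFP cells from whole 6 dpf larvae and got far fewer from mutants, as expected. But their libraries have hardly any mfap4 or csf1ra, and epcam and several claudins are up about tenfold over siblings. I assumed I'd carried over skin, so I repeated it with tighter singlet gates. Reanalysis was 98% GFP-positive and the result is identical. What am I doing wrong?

Probably nothing. Your sort is most likely collecting real GFP-positive cells that aren't macrophages. Even in larvae, metaphocytes, dendritic-like cells, NK-like cells and some neutrophils express mpeg1.1, so 98% GFP-positive doesn't mean 98% macrophages. The best candidates here are metaphocytes, nonhematopoietic cells of barrier tissues that express epithelial genes such as epcam and claudins, and persist without irf8. Remove the macrophages and such cells dominate the library. Going from 8% to 80% of the pool would give a tenfold increase with no change in expression per cell.

Bulk markers alone can't establish identity, so confirm it in your fish. The alternatives are weak transgene expression in ordinary epithelium, or autofluorescent cells in the gate. Both would also pass reanalysis.

1. Image mutants and siblings. Branched GFP cells in the epidermis favor metaphocytes, whereas flat polygonal cells suggest keratinocyte expression.
2. Revisit your reads. Retained endogenous mpeg1.1, with enriched spic, cldnh and prox1a, supports metaphocytes. Abundant krt4 and tp63 with little mpeg1.1 points toward ordinary skin. Also check flt3 for dendritic-like cells, eomesa for NK-like cells and mpx for neutrophils.
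3. Run nontransgenic larvae through the same gates, plotting GFP against an empty channel. If events appear, gate out that autofluorescent diagonal. Metaphocytes will remain, since their GFP is real.
4. Do HCR for epcam and mfap4 with GFP detection, and count cells per larva. This is the decisive test. I'd expect GFP cells with epcam but no mfap4 in both genotypes, with the mfap4-positive population largely missing from mutants.

For the next sort, add a macrophage reporter such as mfap4:tdTomato and collect double-positive and GFP-only cells separately from each genotype, checking the separation by qPCR for the markers above. Mutants may yield too few macrophages for bulk sequencing, so pilot the counts first. If crossing would take too long, single-cell RNA-seq of the GFP gate will separate the populations using your existing fish.

I wouldn't tighten the singlet gates again, or interpret the current comparison as irf8 repressing epithelial genes in macrophages. Keep the mutant libraries, though, as they may be a useful profile of the irf8-independent population.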